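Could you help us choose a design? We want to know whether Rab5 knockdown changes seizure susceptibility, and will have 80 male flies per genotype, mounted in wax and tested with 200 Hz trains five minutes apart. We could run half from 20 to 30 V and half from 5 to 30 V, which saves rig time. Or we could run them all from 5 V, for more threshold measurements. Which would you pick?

The designs differ in whether any subject meets a strong challenge unprepared. Earlier exposure often reduces a response, and if everyone shares that exposure, no amount of replication reveals it. Virologists meet this with an inhibitor of compartment acidification, which can seem inert when present throughout infection but slash yield when introduced midway. The cells possibly adjust during the longer treatment.

Running everything from 5 V is your version of continuous treatment. Weak trains can apparently protect flies from subsequent seizures, five-minute rests notwithstanding, and the protection differs among genotypes. I don't know whether your knockdown is affected, but if so, flies with normal thresholds could reach 30 V without seizing, and you'd mistake Rab5 knockdown for a seizure suppressor.

Take the split design. Randomise 40 per genotype to each arm, use 5 V steps, and stop at the first seizure. Confirm that 20 V is well above typical thresholds on your rig. Make the fraction seizing your primary outcome, comparing genotypes within each arm. A deficit under both schedules supports lower susceptibility, whereas one confined to the 5 V start suggests an effect of the earlier trains.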